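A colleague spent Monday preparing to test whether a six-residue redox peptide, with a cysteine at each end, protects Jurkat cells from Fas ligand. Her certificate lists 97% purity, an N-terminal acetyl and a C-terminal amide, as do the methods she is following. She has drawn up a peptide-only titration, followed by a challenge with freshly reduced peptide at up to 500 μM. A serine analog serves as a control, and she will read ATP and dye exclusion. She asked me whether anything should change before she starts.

The plan is sound, and she can use the peptide she has. Borrowing a protocol like this goes wrong when the published peptide was capped and the purchased one has free ends. With terminal cysteines at hundreds of micromolar, that difference can turn protection into severe damage. Her certificate shows both caps and agrees with the published methods, so she has no reason to reorder or to add an uncapped comparison. The work can proceed in the usual order.

1. Reduce the peptide with dithiothreitol for 30 minutes at 37°C, using at least one molecule per disulfide. Settle the amount by measuring free thiols with Ellman's reagent, allowing for the signal from the reductant itself. Give all controls the same reductant carryover.

2. Run the planned titration from about 10 to 600 μM, with the medium, cell density and duration intended for the challenge. Include untreated cells and cell-free blanks.

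3. Calculate percent viability as 100 × (treated − blank)/(untreated − blank). Carry forward the doses that leave roughly 90% or more.

4. Add peptide and Fas ligand together. Run untreated, ligand-only and peptide-only wells alongside them. Test the serine analog, capped in the same way, at matching doses to learn whether any rescue depends on thiols.

5. Read both ATP and dye exclusion. If both are better preserved than with ligand alone, she can report protection at that time point. Fewer stained cells without preserved ATP would suggest that death has only been delayed.

If she later changes the cell type or death stimulus, she should titrate again, because the useful dose and the degree of protection vary between models. For this experiment, she can plate her cells as planned.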